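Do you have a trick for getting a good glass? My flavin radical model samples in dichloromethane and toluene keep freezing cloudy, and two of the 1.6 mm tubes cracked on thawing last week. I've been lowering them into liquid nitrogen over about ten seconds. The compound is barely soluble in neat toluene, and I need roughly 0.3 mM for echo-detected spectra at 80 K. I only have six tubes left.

I'd try dry, inhibitor-free 2-methyltetrahydrofuran, which glasses very reliably, provided your radical dissolves and survives in it. Pass it through activated alumina first to remove water and peroxides. If you need the present solvents, dissolve the compound in dichloromethane and then add about three volumes of toluene, since dichloromethane-rich mixtures tend to crystallize. Keep both dry, as moisture also causes clouding.

Freeze faster, too. Ten seconds gives crystals time to grow, and a 1.6 mm quartz tube normally tolerates a direct plunge. Fill only 5 to 10 mm and keep the upper wall dry.

Save your six tubes by practising in melting point capillaries. If the solvent blank freezes cloudy, change the mixture. If only the sample does, the compound is precipitating, so add a little more dichloromethane or drop to 0.15 mM and average four times longer. For a sufficiently polar, alcohol-tolerant flavin, 4:1 ethanol/methanol is a good fallback.

The cracking could be frozen solvent expanding against a plug, or liquid nitrogen getting inside and boiling. Keep the mouth above the nitrogen, flame-seal if you can, and thaw from the top down behind a shield, with any cap loosened. Reject chipped tubes.

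Before a long run, check the echo decay. An unusually fast decay or weak echo can reveal aggregation even in a clear glass.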